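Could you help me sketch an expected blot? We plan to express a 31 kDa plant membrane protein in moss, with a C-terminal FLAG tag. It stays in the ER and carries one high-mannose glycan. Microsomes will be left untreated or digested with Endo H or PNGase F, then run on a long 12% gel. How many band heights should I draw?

Your sketch depends on turning differences in mass into distances on a gel. That conversion is loose, because migration also reflects shape, charge and bound detergent, so molecules of almost equal weight sometimes separate.

Your two digests are such a pair. PNGase F removes the whole glycan, while Endo H leaves one GlcNAc of 203 Da. If you draw them level, you may later mistake a slightly high Endo H band for an unfinished reaction.

That single sugar can hold a membrane protein of about 34 kDa visibly above its PNGase F product, probably through more than its weight. The evidence comes from one protein, so for yours it is only a suspicion. Pencil in three heights: untreated on top, Endo H clearly lower, and PNGase F a little lower still. To check, digest to completion, adding nonionic detergent before PNGase F because SDS inhibits it. Run the digests in adjacent lanes, loaded to give thin bands of similar intensity. A reproducible step means that your gel can tell one sugar from none. If they run level, report that it cannot.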